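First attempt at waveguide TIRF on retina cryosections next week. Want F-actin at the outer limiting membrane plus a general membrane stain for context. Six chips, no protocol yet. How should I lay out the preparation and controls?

I'd use thin Tokuyasu cryosections, with phalloidin and CellMask Deep Red on adjacent sections on separate chips. Together they can leave bright spots of actin label on the waveguide, which you could mistake for junctions. The evanescent field reaches only about 100 to 200 nm, so flat contact with the chip matters most.

1. Fix the opened eyecup in 4% methanol-free formaldehyde for one to two hours, since methanol spoils phalloidin binding. Cut 1 mm pieces, support them in 10 to 12% gelatin and infiltrate with 2.3 M sucrose overnight at 4 °C.

2. Freeze on pins in liquid nitrogen, oriented to cut across all the layers. Check orientation with a toluidine blue section on glass.

3. Clean the chips as the maker recommends, coat with 0.01% poly-L-lysine for 20 minutes, rinse and dry. Keep the coupling edge clean.

4. Cut 400 to 600 nm sections at about minus 80 °C. Collect onto the waveguides in equal parts 2% methylcellulose and 2.3 M sucrose, and keep them wet thereafter.

5. Wash three times for 10 minutes in PBS, starting at 37 °C to remove gelatin. Skip detergent to preserve membranes.

6. Stain with either CellMask at 1:2,000 for 10 minutes or phalloidin-565 at about 150 nM for 30 minutes. Add Sytox Green at 100 nM for 10 minutes to both, to match layers between sections. Wash between stains, mount in PBS under a 1.5 coverslip and seal.

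7. Image each channel separately, far red first, averaging over coupling positions to smooth the mode stripes. CellMask also binds the chip, so first illuminate through the waveguide until that background levels off. Look for a line of actin spots between the outer nuclear layer and inner segments, with clean bare chip beside the section.

Use one chip unstained for autofluorescence, two for phalloidin, two for CellMask and one as a spare. Check bleed-through on one of each pair before adding Sytox. Image the unstained chip first, then add Sytox to make your third single-colour control. Stain a neighbouring section on a coverslip too, to separate staining failures from coupling problems.

If you only have a cryostat, try 5 µm sections, but expect patchier contact. Either way, trim away the pigment epithelium if you can, as it absorbs and scatters light.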